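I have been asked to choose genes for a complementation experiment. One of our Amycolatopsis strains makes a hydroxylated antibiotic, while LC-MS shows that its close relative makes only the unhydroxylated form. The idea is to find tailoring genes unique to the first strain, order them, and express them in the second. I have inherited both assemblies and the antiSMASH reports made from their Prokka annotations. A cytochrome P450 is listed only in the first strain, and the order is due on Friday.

First I must rerun antiSMASH on both unannotated assemblies, so that it makes its own gene calls:

`antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir strainB_fresh strainB.fasta`

The inherited reports contain only what Prokka kept, and by default it sacrifices a coding sequence to an overlapping RNA prediction, even a poor tRNA on the opposite strand. Enabling gene finding on those annotated files would change nothing. The P450 fits the chemistry nicely, but I could be buying a gene that the recipient already has.

Next I will pair the proteins by similarity and gene order, transfer the locus tags by coordinates and strand, and search the recipient for the P450 with tblastn. If its old annotation shows just a tRNA in a P450-sized gap, Prokka's log or a `--cdsrnaolap` run should reveal an exclusion. The frequency of this error is unknown, so I have to look.

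If the P450 is really absent or disrupted, I will order it. If an intact frame reappears, I will hold the order and check expression first, since an intact gene need not yield active enzyme.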